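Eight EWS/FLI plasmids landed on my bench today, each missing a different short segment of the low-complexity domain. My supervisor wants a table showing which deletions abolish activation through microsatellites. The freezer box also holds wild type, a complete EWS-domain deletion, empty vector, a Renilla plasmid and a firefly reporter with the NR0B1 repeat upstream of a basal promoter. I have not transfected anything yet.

The word "abolish" asks more than this reporter can deliver. A damaged domain may do almost nothing on the bare repeat while performing like wild type within the natural promoter. So my first job is cloning roughly 1.6 kb of NR0B1 promoter, with the matching repeat allele and start site, into a promoterless firefly vector. I'll also remove the repeat from each design to see whether induction depends on it.

All eight go on both designs with the three controls, at similar protein levels. Dividing firefly/Renilla by its empty-vector value gives F, and my table gets a separate column of (F_mutant − 1)/(F_wild-type − 1) for each reporter. Scatter in the complete deletion defines failure. Two failures earn "inactive in these assays," one earns "context-dependent," and none earns "active."

Support for this discrepancy is limited, and a bright native reporter can flatter a partly functional protein. I'll therefore deplete endogenous EWS/FLI in Ewing cells and compare examples from each class with wild-type rescue by RNA sequencing. Transformation gets its own assay.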